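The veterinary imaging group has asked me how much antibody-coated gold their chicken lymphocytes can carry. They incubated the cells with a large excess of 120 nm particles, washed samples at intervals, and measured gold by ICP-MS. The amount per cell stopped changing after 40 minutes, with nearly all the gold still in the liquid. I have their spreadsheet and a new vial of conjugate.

All that spare gold tells me little about how many particles can still bind. With antibody-coated magnetic nanobeads, a first plateau can sit near half of capacity, possibly because only a minority have enough accessible antibody. This conjugate could behave similarly, although I have no direct evidence for gold or for bird cells.

The deciding step is to swap the used suspension for fresh particles. I'll give matched aliquots between one and five cold, 30-minute exposures, removing the supernatant each time. Gold is dense, so a cell-free tube must first show that my spin leaves free particles suspended. Each aliquot then gets two washes, a cell count and ICP-MS.

I also want cells lacking the antigen in every round, to reveal nonspecific buildup, and a single exposure with the same total gold and duration, to show whether replacement itself matters.

I'll quote the load at which further exposures stop helping. If the second adds nothing, their original value was right.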